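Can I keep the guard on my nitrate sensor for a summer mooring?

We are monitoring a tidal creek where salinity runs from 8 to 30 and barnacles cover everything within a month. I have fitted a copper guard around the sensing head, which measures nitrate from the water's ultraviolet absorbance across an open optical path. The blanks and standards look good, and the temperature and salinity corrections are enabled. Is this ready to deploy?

Best answer: Yes, keep the guard. Copper causes trouble in analysers that use Griess reagent, where it can lower nitrate readings by a fifth or much more, apparently because Cu(I) destroys the diazonium intermediate before it becomes a dye. With cadmium reduction, that loss can occur in estuarine water even when clean standards read correctly.

Your sensor measures ultraviolet absorbance directly, so there is no such intermediate to destroy. Make sure the guard clears the light path, deploy as planned, and carry on with routine window cleaning and bottle checks.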